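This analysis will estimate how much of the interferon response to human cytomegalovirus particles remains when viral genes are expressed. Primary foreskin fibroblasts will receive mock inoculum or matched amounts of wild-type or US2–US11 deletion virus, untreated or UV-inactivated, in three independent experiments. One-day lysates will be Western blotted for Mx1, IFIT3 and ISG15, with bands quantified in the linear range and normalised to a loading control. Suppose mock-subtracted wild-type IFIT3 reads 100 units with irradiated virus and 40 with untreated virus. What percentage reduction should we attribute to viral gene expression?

Let's put 100 on the board for particles alone and 40 for particles plus viral gene expression. Mock is already subtracted and the bands are in the linear range, so what we need to examine is whether irradiation does its intended job, and what else it does.

First, UV might leave some genomes able to express genes, particularly if the medium absorbs light or the liquid is deep. Surviving virus would suppress IFIT3 in the irradiated sample, making our estimate too low. As a rough model, if 5% of cells still behaved as normally infected, the true particle-only value would be about 103 and the reduction about 61%. We would need around a quarter of the cells to escape inactivation to reach 67%. An ordinary inactivating dose should leave far fewer, and IE1 staining would readily confirm that.

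Second, UV also reaches the proteins and liquid around the genome. Excessive exposure could impair entry, damage tegument antagonists such as pp65, or generate photoproducts in the medium. To explain the whole gap, those effects would have to raise IFIT3 by two and a half times. Nucleic acid is much more readily inactivated than these protein functions, the cells themselves are never irradiated, and impaired entry would tend to lower the signal. A modest bias is possible, but one that large is unlikely at a standard dose.

Third, the stock may carry interferon or cell debris. Matched portions of the same stock bring these into both arms, so they may contribute to the response but should not create the difference.

We therefore calculate (100 − 40)/100 and attribute a reduction of about 60% to viral gene expression, with 40% of the particle-induced response remaining. That is the net effect on IFIT3 protein for wild-type virus at one day. Mx1, ISG15 and the deletion virus each need their own comparison.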